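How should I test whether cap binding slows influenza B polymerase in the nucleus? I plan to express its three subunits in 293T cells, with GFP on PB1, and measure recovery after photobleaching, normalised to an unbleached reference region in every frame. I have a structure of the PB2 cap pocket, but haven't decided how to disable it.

Fading during imaging is the usual worry, but your reference region corrects for that. Think instead about what else your disabling step will disturb. When functions depend on common structure, removing one can harm another and make the first seem indispensable. Shuffling a simulated neural network's connections erases learned wiring, but probably destabilises activity too, so the wiring looks more important than it is.

For you, the collateral loss could be a slow host partner, giving faster recovery that you would blame on caps. In influenza A, PB2 F363A forms normal trimers, yet loses most RNA polymerase II (Pol II) association and moves about fourfold faster, probably partly as a result. F404A keeps Pol II and normal mobility. For influenza B this is a suspicion to test.

Make two independent pocket mutants. Purify them and wild type through PB1, then compare both subunit content and endogenous serine-5-phosphorylated Pol II per complex, keeping mutants that preserve both. Even F404A's defect is disputed between labs, so demonstrate loss of cap binding and cap-dependent transcription yourself before drawing anything from normal mobility.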